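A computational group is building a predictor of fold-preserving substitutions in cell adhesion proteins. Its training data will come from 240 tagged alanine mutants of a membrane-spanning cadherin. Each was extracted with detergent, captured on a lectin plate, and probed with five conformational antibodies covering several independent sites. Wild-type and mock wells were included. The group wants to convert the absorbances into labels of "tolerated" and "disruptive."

Start with what produces an absorbance. In the linear range, a simple model is S = B + kNf, where B is background, k is detection gain, N is the amount of protein sampled, and f is the fraction displaying the epitope. Saturation breaks this proportionality, so first titrate antibody and lysate against wild type.

Subtracting mock removes B, and dividing by wild type removes k:

Percent binding = 100 × (mutant − mock)/(wild type − mock).

What remains is relative N multiplied by relative f. Because low N can mimic epitope loss, set aside mutants with tag expression below about 40%. Because global damage should affect separate sites together, flag possible misfolding when every antibody falls below 50%.

However, N and f both depend on preparation. Lectin may select certain molecules, and detergent may change what they expose. If either acts differently on a mutant than on wild type, normalization cannot cancel it. The mechanism is unproven, but ELISA can pass most of the mutants that cell staining would flag in a sensitive region. The predictor would then learn that this region is tolerant.

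It follows that the labels require a second presentation. Repeat the panel by flow cytometry on fixed, permeabilized cells, titrated with wild type above five times background, and apply identical cutoffs. Missed defects can only occur among ELISA passes, so retest those, including conserved and buried positions if you sample.

Label mutants as retained in both, impaired in both, or format-dependent. Replicate borderline calls and check disagreements against surface delivery. Lost adhesion alone would not prove misfolding. An unflagged mutant below 25% for one antibody and above 75% for noncompeting controls suggests an epitope residue, subject to structural inspection.

Neither assay is ground truth, and evidence for large gaps is limited. Compare region by region, apply no blanket correction, and leave ELISA-only passes unlabeled for tolerance.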